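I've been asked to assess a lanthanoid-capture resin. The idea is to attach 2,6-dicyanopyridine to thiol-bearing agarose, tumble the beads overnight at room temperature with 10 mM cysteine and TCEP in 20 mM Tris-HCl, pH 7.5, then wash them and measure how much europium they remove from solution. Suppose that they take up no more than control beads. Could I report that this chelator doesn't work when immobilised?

That would mean judging a product without knowing that I'd made it. The synthesis borrows mild conditions from a family of fast reactions, but uses a member with an extra charge. Such a change can slow things sharply and make the background electrolyte important, conceivably by introducing repulsion that salt would screen.

On a protein, dicyanopyridine can survive a night in 10 mM cysteine with neither nitrile converted, and 300 mM NaCl only brings it to one. Agarose is a different environment, and the electrostatic explanation is untested, so I can only suspect the same of my beads. If it holds, though, I'd be rejecting a chelator that was never on them.

My best starting point is what the protein-bound group needs for double condensation, which is salt and concentrated aminothiol at once. I'll treat one portion with 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5 and 25 °C, sampling at 30 minutes and later, alongside a portion treated as planned. On washed, dried beads, the nitrile Raman band should disappear as conversion finishes, provided that I can see it in the starting resin. I'll interpret europium uptake only for beads that pass that check.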